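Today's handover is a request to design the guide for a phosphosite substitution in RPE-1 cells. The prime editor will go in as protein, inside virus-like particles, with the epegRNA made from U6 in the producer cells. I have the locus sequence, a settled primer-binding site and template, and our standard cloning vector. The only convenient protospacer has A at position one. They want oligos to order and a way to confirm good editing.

My reflex is to tack on a G for the promoter, but the delivery route argues against it. These cells will receive only the guide that gets packaged, and epegRNA tends to be the scarce component. A twenty-first base probably loosens its association with Cas9. At some sites that sacrifices something like two-thirds to four-fifths of the editing.

So my main order is the unaltered 20-mer, beginning with A. My second swaps that A for G and leaves positions 2–20 intact. I need to assemble both maps before ordering, because a G hidden in our vector overhang would undo the whole point.

I can't predict which will do better, and the evidence spans too few loci to promise a gain. I'll therefore make the extended guide too, purely as a benchmark. All three get produced and concentrated together, then tested in replicate at several matched particle doses. Around 72 hours I'll sequence and calculate correct, indel-free reads over all aligned reads. I'll choose from the unsaturated doses, since a plateau could make them look alike.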